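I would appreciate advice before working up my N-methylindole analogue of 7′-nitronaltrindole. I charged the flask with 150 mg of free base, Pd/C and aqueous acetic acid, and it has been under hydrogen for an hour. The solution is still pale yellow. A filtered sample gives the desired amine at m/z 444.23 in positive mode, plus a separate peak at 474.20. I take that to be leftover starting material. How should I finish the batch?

Your assignment is right. The nitro precursor is 29.97 Da heavier than its amine, which matches your peak, and the lingering yellow color is consistent with it.

A heavier product would deserve another look if you had used HCl buffer or a hydrochloride salt. There is limited evidence that phenolic morphinans can be chlorinated during hydrogenation in HCl, adding 33.96 Da. You used the free base in aqueous acetic acid, so there is no chlorine source and no reason to change the method.

Continue under hydrogen with vigorous stirring and sample about every half hour. Follow both the nitro compound at 474.20 and any hydroxylamine at 460.22. If conversion stalls, purge with nitrogen before adding fresh wet catalyst, then restore the hydrogen. Stop when both signals are gone, since prolonged treatment risks over-reduction, which would appear at 446.24.

Finally, purge the flask, filter through Celite and rinse without letting the cake dry. Concentrate the filtrate and isolate the amine as you normally would.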